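A forest score of 40 on a consensus land cover map can mean partial woodland or disagreement among the source maps. Species recorded where the maps conflict can therefore appear to avoid habitats that they actually use.

Likewise, a heat-set pea protein gel containing calcium may squash easily, probably because it holds air pockets. The softness is readily mistaken for a weak protein network. Both measurements carry a second influence that repetition cannot remove.

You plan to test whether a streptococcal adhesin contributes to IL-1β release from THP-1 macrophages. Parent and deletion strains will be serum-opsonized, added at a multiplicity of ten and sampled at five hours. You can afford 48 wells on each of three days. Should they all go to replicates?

Replicating a mixed measurement only makes its bias more precise.

| Reading | Intended meaning | Other influence |
|---|---|---|
| Forest score | Cover | Map agreement |
| Hardness | Network strength | Probably voids |
| IL-1β | Induction per bacterium | Possibly uptake |

Heavier ingestion of the opsonized mutant could offset weaker induction, giving a convincing false negative.

Matching the multiplicity does not match the intracellular dose, so divide each day's wells among eight conditions: both strains, with and without opsonization, with and without cytochalasin D. Give each three wells for IL-1β and three for intracellular counts, which also verify the block. Because opsonization can suppress release and external bacteria can provoke it, invoke masking only if more mutant enters and the verified block lowers IL-1β.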